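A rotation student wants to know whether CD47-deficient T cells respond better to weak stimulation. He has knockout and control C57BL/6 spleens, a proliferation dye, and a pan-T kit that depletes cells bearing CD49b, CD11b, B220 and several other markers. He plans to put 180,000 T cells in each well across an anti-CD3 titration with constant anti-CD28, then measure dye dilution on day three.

**1. Why might identical isolations give an unfair comparison?**

Immature NK cells can lack CD49b, CD11b and B220, so the kit leaves them behind. They are more numerous in CD47-deficient spleens, where they take up more of the cell count. They also divide during stimulation, probably using IL-2 from T cells, and those from knockouts divide more.

**2. What should he do before adding the dye?**

He should stain every control and knockout preparation for viability, CD3, CD4, CD8 and NK1.1, then compare CD3−CD4−CD8−NK1.1+ percentages among live singlets. DX5 would miss these cells because it recognizes CD49b. If a preparation were 90% CD3+, he would plate 180,000/0.90 = 200,000 live cells, although the contaminants would remain.

**3. How should he read the cultures?**

He should repeat the stain and measure dilution in NK1.1-negative CD4+ and CD8+ cells, since activation reduces surface CD3. The ungated divided fraction is (1 − f) × T + f × C, where f is the contaminant share at harvest and T and C are the divided fractions of T cells and contaminants. The bias has no established size, so he should compare both readouts and confirm any difference after further purification.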